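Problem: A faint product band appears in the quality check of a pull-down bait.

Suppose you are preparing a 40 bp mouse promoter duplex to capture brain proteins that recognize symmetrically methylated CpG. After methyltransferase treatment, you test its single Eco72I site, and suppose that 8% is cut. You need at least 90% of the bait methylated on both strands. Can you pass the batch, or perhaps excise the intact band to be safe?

Diagnosis: The methyl groups are being added enzymatically, so an unfinished reaction can leave duplexes modified on only one strand. Eco72I partly cuts such duplexes, whichever strand is modified. With short DNA at 1.8 units per pmol for 16 hours at 37 °C, expect roughly half to survive, while unmethylated sites are completely cut and fully methylated sites almost completely resist. Your 8% can therefore understate the defective bait. Excising the intact band won't guarantee purity, because hemimethylated DNA can remain in it.

Remedy:

1. Order both bait strands with and without 5-methylcytosine at the site's central CpG. Anneal all four pairings to obtain standards with the bait's own flanks.
2. Digest these, an aliquot of the batch and some untreated bait side by side under the stated conditions, keeping units per site equal.
3. Resolve them on a 20% polyacrylamide gel containing 8 M urea. Whether the partial products are nicks or double-strand breaks is unproven, and a native gel would hide nicks. Before switching to one, compare the standards on both, and keep the urea if cutting is visible only with it.
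4. Check that the unmethylated lanes are completely digested. Then record the batch's cut fraction, C, and the lower of the two hemimethylated cut fractions, h.
5. If the bait has an MspJI site, treat another aliquot with 0.45 units per pmol. Cleavage independently shows that methylation is present, but cannot certify both strands.
6. Calculate the range from C to C/h. The defective share lies within it, because the product band contains all the unmethylated DNA but only a fraction h of the hemimethylated DNA.

Decision: If C were 0.08 and h were 0.5, between 8% and 16% of the bait would be incompletely methylated, which doesn't secure your 10% limit. Remethylate, repeat the digest and start the pull-down once C/h is 0.10 or less.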